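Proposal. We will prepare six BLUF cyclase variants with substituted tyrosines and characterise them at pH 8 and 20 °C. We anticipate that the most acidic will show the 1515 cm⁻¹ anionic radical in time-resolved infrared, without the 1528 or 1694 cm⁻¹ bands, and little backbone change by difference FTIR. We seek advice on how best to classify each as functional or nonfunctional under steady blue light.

Review. Neither measurement described reports the quantity being classified, which is the total amount of working protein under prolonged stimulation. A brief probe can miss an inefficient process whose product builds up over seconds. A difference measurement is blind to anything present before the stimulus. Two such methods can agree on a negative for unrelated reasons.

For your acidic variants, the laser experiment may miss a small quantum yield, and the FTIR may cancel a population that adopts a lit-like shape in darkness. Both would lead you to underestimate function, and perhaps to announce an acidity limit in the wrong place. These mechanisms are only proposed, and nobody knows how often the spectra mislead. Nevertheless, an apparently stalled variant with weak FTIR bands can retain roughly wild-type catalytic efficiency.

Please base the classification on turnover, measured for all six under continuous light. Couple pyrophosphate release to NADH oxidation at 340 nm, and verify the rates with quenched reactions, adding the coupling reagents after illumination. Vary ATP and report kcat, KM and their ratio, since a lower KM can conceal slower turnover. Compare absolute dark rates with wild type to look for pre-activation. Finally, record visible absorption under sustained light, where a partial red shift would be a useful clue to surviving activity.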